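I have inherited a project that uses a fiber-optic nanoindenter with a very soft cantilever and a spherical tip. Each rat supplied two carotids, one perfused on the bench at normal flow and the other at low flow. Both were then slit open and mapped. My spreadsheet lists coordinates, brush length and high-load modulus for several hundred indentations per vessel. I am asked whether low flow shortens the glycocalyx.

My first thought was to compare paired medians, but pairing only removes differences between rats. Each vessel can still be a mosaic of coated and uncoated cells. An uncoated cell that stiffens with depth gets fitted as a short brush on a stiff body, however the deflection is read out. If low flow merely exposes more cells, I would wrongly announce shortening.

So I need labels first. I will fit two Gaussian components to log length and log high-load modulus together, keep the best of many random starts, and assign each indentation to its likelier component. Only the long, soft component has lengths worth keeping. Each vessel then gets a covered fraction and a geometric mean covered-site length, and I will run separate paired comparisons on them.

Support for this sorting is slim and comes from AFM, so I should look for two real clouds in the scatterplot and contiguous patches on the maps. Even then, "bare" will only mean that this instrument could not feel a brush.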